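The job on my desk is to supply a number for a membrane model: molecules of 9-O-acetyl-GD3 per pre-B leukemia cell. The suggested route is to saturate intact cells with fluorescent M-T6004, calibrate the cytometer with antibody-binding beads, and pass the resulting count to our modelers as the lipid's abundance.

The beads calibrate bound antibodies, and these may not all sit on lipid. M-T6004 recognizes many proteins on pre-B leukemia blots, among them nucleolin at roughly 100 kDa, so proteins could contribute an unknown part of my count.

I will prepare a lipid extract from counted cells, keeping alkali away from the O-acetyl groups, and try quantitative mass spectrometry. The bead result goes into my report as antibody binding capacity. The modelers will get a ganglioside figure, marked as whole-cell content, only once the extract supports one.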